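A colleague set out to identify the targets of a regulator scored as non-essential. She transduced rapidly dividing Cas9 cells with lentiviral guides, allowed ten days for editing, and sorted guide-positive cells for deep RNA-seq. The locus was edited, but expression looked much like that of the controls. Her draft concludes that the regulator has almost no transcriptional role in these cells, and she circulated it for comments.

The conclusion needs an earlier harvest. In a dividing pool, a strong response at days 3–5 can disappear by about day 7, even for a non-essential gene. Sorted cells that retain function may outgrow the knockouts, or the knockouts may adapt, and deeper sequencing cannot recover a vanished response. She should call this result inconclusive and repeat on day 4 with time-matched controls, looking for agreement across guides. Since experience differs between laboratories, she should also resample those cultures on day 10 to see whether fading occurs in her system.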